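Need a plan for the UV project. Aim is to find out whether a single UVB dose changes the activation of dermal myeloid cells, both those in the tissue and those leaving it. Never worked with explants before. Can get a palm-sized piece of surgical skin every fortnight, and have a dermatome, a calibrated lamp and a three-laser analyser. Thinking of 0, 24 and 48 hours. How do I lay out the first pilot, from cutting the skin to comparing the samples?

I'd compare UVB with sham within one donor, collecting tissue and emigrants from the same wells. Culture itself activates these cells, so the time-matched sham is your key control.

- Trim the fat, dermatome at about 400 µm on arrival, and cut 8 mm punches. Randomise three per well, with duplicate wells for each arm at 24 and 48 hours, plus a fresh baseline. That takes 30 punches.
- Irradiate epidermis up on PBS-moistened gauze, covering the shams with foil. Start around 100 mJ/cm² for broadband UVB; narrowband needs several times more.
- Float epidermis up on 2 ml RPMI with 10% serum and antibiotics in six-well plates.
- At harvest, collect the medium plus a cold EDTA rinse. Peel off the epidermis after dispase (about 2 U/ml, one hour, 37 °C), then digest minced dermis in 1 mg/ml collagenase with DNase for two to four hours.
- Stain for viability, CD45, HLA-DR, CD11c, CD14, CD1c, CD1a, langerin, CD86 and CD83, adding counting beads. Langerin and CD1a help exclude emigrated Langerhans cells.

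Compare counts per area and median fluorescence by subset, within each compartment, because enzymes can clip markers. Gate autofluorescent macrophages separately and split the remaining CD14+ cells by CD1c. In healthy dermis, the CD1c+ cells tend to emigrate while the macrophage-like CD1c− cells stay, so pooling them can make a change in proportions look like activation. This may not hold everywhere, so check both compartments in each arm.

Fix a spare punch from each arm just after exposure for thymine dimer staining. Use the first specimen to check yields, pooling more punches if needed, then plan on five or six donors as your replicates.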